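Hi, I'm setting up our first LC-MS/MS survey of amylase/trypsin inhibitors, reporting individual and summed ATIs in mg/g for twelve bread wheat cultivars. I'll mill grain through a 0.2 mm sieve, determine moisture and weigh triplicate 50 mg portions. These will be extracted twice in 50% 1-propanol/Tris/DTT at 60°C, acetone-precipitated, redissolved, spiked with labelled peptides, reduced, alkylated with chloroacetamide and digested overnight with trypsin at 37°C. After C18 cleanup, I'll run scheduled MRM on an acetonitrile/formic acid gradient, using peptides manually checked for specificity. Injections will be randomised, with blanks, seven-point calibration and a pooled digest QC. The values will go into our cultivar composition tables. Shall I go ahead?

Values in mg/g depend on how much of each protein reaches the digest, as well as how accurately you measure its peptides. Your measurement end looks sound. Fine milling and moisture correction make 50 mg portions reasonable, and specificity checks address the similarity among ATIs. These proteins resist digestion when folded, and some inhibit trypsin, but reduction and alkylation should largely remove both problems.

The extraction is less secure. Warm propanol with DTT is a gluten method, relying on the alcohol solubility of prolamins and the release of disulfide-linked glutenins. ATIs are small, disulfide-stabilised proteins of the water- and salt-soluble fraction. They do enter aqueous alcohol, particularly the CM types, so I would expect good peaks. That doesn't establish complete recovery across the family, especially once heat and DTT unfold them. Acetone precipitation adds another selective step, since small proteins may remain in the supernatant or become trapped in a gluten-rich pellet that redissolves poorly.

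Your labelled peptides arrive after all of those steps, so they cannot correct the losses. Calibration and the pooled digest QC are equally blind to them, and triplicates could agree closely while all reading low. Because losses may differ among ATIs and with each cultivar's gluten content, the proportions and rankings could shift along with the totals.

I'd make one change and one check before running the survey. Extract twice in aqueous ammonium bicarbonate and dry the combined extracts instead of precipitating them, then spike, reduce and digest as planned. On two contrasting cultivars, first re-extract the residue with your propanol/DTT buffer and measure it without precipitation, retaining that second extraction if it holds appreciable ATI. I'm fairly confident the original preparation risks uneven underestimates, although results comparing these extractions differ between laboratories and I can't predict the size of any losses, and I wouldn't put its values into composition tables with recovery unknown.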